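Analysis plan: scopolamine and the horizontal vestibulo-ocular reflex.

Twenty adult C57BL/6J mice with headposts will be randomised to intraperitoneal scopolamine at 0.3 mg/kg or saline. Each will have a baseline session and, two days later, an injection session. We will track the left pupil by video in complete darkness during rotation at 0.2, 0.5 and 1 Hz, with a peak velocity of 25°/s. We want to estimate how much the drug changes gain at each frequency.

All sessions, including baselines and saline sessions, will use pilocarpine plus brimonidine 0.2%/timolol 0.5% (Combigan). Scopolamine dilates the pupil within minutes by blocking the sphincter's muscarinic receptors. Pilocarpine depends on those receptors and reportedly cannot keep the pupil trackable alone. Brimonidine supplies a second route by reducing noradrenaline release to the dilator. Giving the drops only to the drug group would confound the two treatments.

1. We will pilot the drops under scopolamine in darkness and adopt the smallest dose that sustains tracking for a whole session. The combination's advantage rests on experience rather than comparative pupil measurements, so we will also measure pupils with pilocarpine alone.

2. Our unvalidated starting schedule is 1–2 μL of brimonidine/timolol on the left eye at injection, then 1–2 μL of 1–2% pilocarpine five minutes later. We will wick away the excess after each drop.

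3. Recording will start about 15 minutes after the second drop and end within 90 minutes of injection. Baselines will follow the same clock from the first drop.

4. We will monitor alertness and temperature, because absorbed brimonidine can sedate mice and lower gain, while timolol can slow the heart. Saline-injected pilot mice will be tested with both the combination and pilocarpine alone.

5. We will log pupil diameter and correct each calibration for it, since matched drops may still leave the groups with different pupils.

6. After removing quick phases, we will calculate gain as eye velocity amplitude divided by table velocity amplitude. Control values should lie roughly between 0.45 and 0.9.

7. We will compare changes from baseline between groups at matching times, because retesting alone can lower gain by about a tenth.

8. Exclusions will depend on pupil detection in the video, never on low gain alone. Scopolamine can roughly halve the true gain, with the largest loss expected at the slowest frequency.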